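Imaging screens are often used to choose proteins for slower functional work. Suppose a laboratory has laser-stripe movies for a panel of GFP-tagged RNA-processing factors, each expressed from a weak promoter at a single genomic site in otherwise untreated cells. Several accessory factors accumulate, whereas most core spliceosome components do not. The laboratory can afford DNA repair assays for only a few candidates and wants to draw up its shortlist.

The apparent negatives are weakly expressed proteins with a demanding everyday job. Below saturation, stripe enrichment reflects roughly the product of site abundance, affinity and free fraction. Ranking by stripe height may therefore favor idle proteins and discard those that can bind damage but are tied up in splicing.

Retest the flat candidates before shortening the list. Treat separate wells for an hour with vehicle, the transcription inhibitor DRB (50 μM) or the splicing inhibitor spliceostatin A (100 nM). Also test two to four times higher expression. Image straight after equal damage, subtract background, and divide the track-to-nucleus intensity ratio by its predamage value. Judge departures from one against undamaged regions and GFP alone.

Retain candidates whose stripes emerge with both drugs and extra expression, marking them as conditional recruits. Assess subunits individually, because even members of one complex can move in opposite directions.

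The availability explanation has little support beyond SNRPA1 in U2OS cells, so check for drug-induced release by photobleaching. A conditional stripe justifies follow-up, but proves neither normal accumulation nor a role in repair.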